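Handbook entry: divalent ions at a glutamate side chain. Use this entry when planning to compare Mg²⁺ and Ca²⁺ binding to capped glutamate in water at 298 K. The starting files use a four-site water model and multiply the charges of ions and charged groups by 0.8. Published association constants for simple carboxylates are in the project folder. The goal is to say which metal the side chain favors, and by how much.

The natural first move is to run both metals and subtract. However, 0.8 can underbind calcium alone, creating a false magnesium preference of about 3 kJ/mol. This is established for one acetate model in SPC/E water, so treat it as a risk here.

1. Simulate each metal with acetate for about 3 μs under production settings, because calibrations may not transfer. Bias ion–carboxyl carbon distance and water coordination with well-tempered metadynamics.
2. Count distances below 0.4 nm as bound, and correct for standard volume and ionic strength to make values comparable with experiment.
3. Check both affinities and their difference, with and without solvent-shared pairs. Match the experimental definition first, so that you do not refit a counting error.
4. Adjust only a metal that still misses. For underbound calcium, try 0.85 first and recheck.
5. Verify metal–oxygen contacts near 0.21 nm for magnesium and 0.23 nm for calcium, since a good affinity can hide poor geometry.
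6. Run glutamate with the factors that pass, and report the acetate baseline alongside it.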